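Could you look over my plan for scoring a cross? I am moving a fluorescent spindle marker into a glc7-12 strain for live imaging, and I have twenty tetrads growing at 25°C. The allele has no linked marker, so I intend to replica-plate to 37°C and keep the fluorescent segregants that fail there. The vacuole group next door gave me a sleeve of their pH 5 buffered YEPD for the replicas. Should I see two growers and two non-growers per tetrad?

On those plates, expect all four to grow. YEPD buffered to pH 5 suppresses glc7-12, and also rsp5-1, so you could discard the segregants you want. These alleles grow very poorly there at 37°C when combined with a vma deletion, which your cross lacks.

Replica-plate onto unbuffered YEPD at 25°C and 37°C, include both parents, and look for 2:2 segregation. Recover your strains from the cooler plate. The evidence for suppression comes from one laboratory, so to check it in your background, spot both parents on both media at both temperatures.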